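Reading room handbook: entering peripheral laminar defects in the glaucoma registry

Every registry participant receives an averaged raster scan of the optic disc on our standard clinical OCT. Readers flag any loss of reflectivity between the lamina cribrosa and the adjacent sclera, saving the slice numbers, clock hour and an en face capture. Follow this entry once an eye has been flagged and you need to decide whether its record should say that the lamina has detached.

1. Leave the finding provisional. Conventional OCT sees one polarization component, and birefringence in the sclera can divert signal out of it. The resulting band needs no vessel and can survive averaging, adjacent-slice review and en face review.

2. Book a dense volume on a scanner with polarization-diversity detection. Verify this in the specifications, because the label "swept-source" says nothing about whether two orthogonal channels are recorded.

3. Confirm equal reference power in both channels, and save the complex signals E1 and E2. Compute image A as |E1 + E2|² and image B as |E1|² + |E2|². A imitates the clinical scan, whereas B is independent of polarization.

4. If shadowing makes the lamina hard to read, apply μ = ln(1 + I/S)/(2Δ) to A and B, taking I as the pixel's linear intensity, S as the total intensity beneath it, and Δ as the axial spacing. Attenuation images help with shadows but cannot cure birefringence effects.

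5. Identify the flagged gap in A before opening B. Otherwise, a positioning error could be mistaken for disappearance.

6. View the matching slice in B, since this decides the entry. Enter "birefringence artifact" if the gap fills in. Enter "structural defect supported" if it remains and shadowing has been ruled out. Cross-check both en face images so that the verdict does not rest on one slice.

7. When a rescan cannot be arranged, enter "peripheral gap suggestive of a focal defect; birefringence artifact not excluded," with the device name. Keep these entries apart from central holes so analysts can test the effect of reclassifying some. An unchanged appearance at another beam angle is not validated confirmation.

8. Never discount registry totals by a fixed percentage. Most flagged gaps are likely to persist, but evidence on the rate is sparse. Track our own paired readings to learn how our equipment behaves.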